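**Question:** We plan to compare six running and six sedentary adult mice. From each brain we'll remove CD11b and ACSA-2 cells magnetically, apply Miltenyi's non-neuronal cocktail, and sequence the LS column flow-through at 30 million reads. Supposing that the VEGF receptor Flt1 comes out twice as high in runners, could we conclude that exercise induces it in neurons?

**Best answer:** Your sample is defined by what a column fails to catch. Such a fraction includes anything poorly labelled, so a change in its makeup can look like a change in expression. Here, neither glial step targets endothelium, which is rich in Flt1. More endothelial cells in the runners' samples would raise it even if no neuron responded.

The cocktail can give at least 90% purity, but it can also leave endothelial cells or oligodendrocytes. Laboratories' results are mixed, so check a pilot by RT-qPCR for Cldn5, Pecam1 and Olig2 against Map2. If endothelium persists, start with 10 µL of CD31 MicroBeads alongside the 20 µL of anti-biotin beads. For oligodendrocytes, try anti-O4 depletion before the cocktail. Measure RNA too, and use one low-input method throughout if it falls below about 100 ng. Even if vascular markers are low and similar in both groups, exercise could induce Flt1 in the few endothelial cells left, so confirm the rise in neurons by in situ hybridisation before crediting it to them.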